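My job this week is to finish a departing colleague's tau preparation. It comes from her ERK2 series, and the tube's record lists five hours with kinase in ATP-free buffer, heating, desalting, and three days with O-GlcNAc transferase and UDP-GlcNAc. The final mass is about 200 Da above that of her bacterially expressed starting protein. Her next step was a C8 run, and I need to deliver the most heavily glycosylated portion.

Seeing ERK2 first makes me pause, because C8 gives no detectable sugar enrichment once tau is phosphorylated. That is why glycosylation and enrichment normally precede the kinase. But this tube had no ATP, so no phosphate was added, and the mass gain represents about one GlcNAc per molecule.

I will run the column as she intended. I will take narrow cuts, divide each one's mass gain by 203 Da, and pool the richest. If I need more material, I can desalt the leftovers, glycosylate them again and rerun them.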